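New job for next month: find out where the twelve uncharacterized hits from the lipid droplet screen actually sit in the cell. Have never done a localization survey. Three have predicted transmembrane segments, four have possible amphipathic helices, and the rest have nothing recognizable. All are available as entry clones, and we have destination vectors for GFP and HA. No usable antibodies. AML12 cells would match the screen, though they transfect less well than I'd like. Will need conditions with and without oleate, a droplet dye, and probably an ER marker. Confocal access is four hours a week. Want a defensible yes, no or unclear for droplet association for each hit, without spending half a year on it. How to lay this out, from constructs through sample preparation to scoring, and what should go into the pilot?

I'd use transient expression and fixed imaging, allowing about eight weeks.

1. Tag all twelve with GFP at each end, since either tag can block targeting. C-terminal fusions need entry clones without stop codons.

2. Pilot one hit per class, plus PLIN2, free GFP and Sec61 beta. Compare lipid transfection with electroporation, moving to lentivirus only if you can't find 30 dim expressers per well.

3. Treat overnight with 200 µM oleate on BSA, or BSA alone, in glass-bottomed plates.

4. Fix in 4% PFA for 15 minutes. Stain for calnexin using 0.05% saponin, then add LipidTOX Deep Red. Avoid methanol and Triton, which disrupt droplets.

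5. Prescreen on a widefield if available, then take confocal images of 20 to 30 dim cells per condition in two independent transfections.

6. Score blinded for rings, and measure GFP enrichment around droplets relative to calnexin, because adjacent ER mimics association.

Set thresholds from the pilot controls. Yes means reproducible enrichment beyond the ER control with either tag. No means both fusions are full length by western and unenriched in both conditions. Everything else is unclear and gets retested with HA.

Cytosolic protein can hide a bound pool with either tag, so for diffuse hits, try 40 µg/mL digitonin for 5 minutes on ice, then wash and fix. Results vary between labs and weak binders may wash off, so check against unextracted wells that free GFP leaves and PLIN2 rings survive.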